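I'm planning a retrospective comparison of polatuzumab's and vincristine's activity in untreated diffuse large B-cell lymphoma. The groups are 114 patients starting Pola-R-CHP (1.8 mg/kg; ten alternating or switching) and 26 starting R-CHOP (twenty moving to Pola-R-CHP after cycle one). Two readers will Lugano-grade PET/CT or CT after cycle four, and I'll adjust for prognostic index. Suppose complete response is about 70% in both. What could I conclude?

The comparison depends on how different the two groups' treatments actually were by the time of the scan. Of the 26 patients starting R-CHOP, 20, or 77%, moved to Pola-R-CHP after one cycle. By the assessment they would have received one cycle containing vincristine and three containing polatuzumab. Across that group, 60 of 104 cycles, about 58%, would contain polatuzumab, and at most six patients would have received vincristine throughout. The ten who alternated or switched in the other group blur the contrast further, although much less.

This mixing is enough to change the interpretation. Suppose, for illustration, that four polatuzumab cycles gave 70% complete response and four vincristine cycles gave 50%. If three polatuzumab cycles worked about as well as four, the R-CHOP starters would still reach roughly 65%. A 20-point difference would shrink to about five points, or one patient in 26. Similar response rates are therefore expected whether or not the drugs differ, especially as both groups also receive rituximab, cyclophosphamide, doxorubicin and prednisone.

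Reanalysis cannot recover the missing comparison. Four responses among six unswitched patients would have a confidence interval of roughly 20% to 95%, and those patients may have stayed on R-CHOP for reasons related to their prognosis. Adjusting for prognostic index addresses some baseline imbalance, but cannot separate the effects of drugs given to the same person.

The supportable conclusion is that about 70% of patients achieved complete response after four cycles in a cohort treated predominantly with Pola-R-CHP, with no evident difference by starting regimen. The result would not show that polatuzumab and vincristine have similar activity. The study should be reported descriptively, with exposure by cycle and reasons for switching. Comparing the drugs requires a substantially larger group who stayed on R-CHOP, such as comparable patients treated before polatuzumab was adopted, assessed at the same point with the same imaging method.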